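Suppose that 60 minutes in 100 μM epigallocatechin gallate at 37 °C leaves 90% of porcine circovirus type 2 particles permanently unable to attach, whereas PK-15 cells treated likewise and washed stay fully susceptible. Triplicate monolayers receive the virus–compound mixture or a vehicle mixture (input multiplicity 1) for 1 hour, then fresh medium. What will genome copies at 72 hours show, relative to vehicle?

The obvious reading is that genome copies will be well below vehicle. Only a tenth of the treated particles can attach, so the effective multiplicity falls from 1 to about 0.1. Compound carried over in the inoculum should add little, since it is removed after an hour and treated, washed cells remain susceptible.

What could undo this is catch-up. Progeny of the surviving particles are untreated, and if they spread until both cultures were fully infected, the difference would disappear. That would need several efficient rounds of infection within 72 hours. Porcine circovirus type 2, however, takes roughly 24 to 36 hours per cycle, depends on host cells entering S phase, and spreads poorly through PK-15 monolayers as they become confluent. There is time for only limited secondary infection, which also occurs in the vehicle wells.

The initial gap therefore persists. Expect roughly 10 to 20% of the vehicle genome copies, a five- to tenfold reduction, reflecting the loss of attachment by the treated particles.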